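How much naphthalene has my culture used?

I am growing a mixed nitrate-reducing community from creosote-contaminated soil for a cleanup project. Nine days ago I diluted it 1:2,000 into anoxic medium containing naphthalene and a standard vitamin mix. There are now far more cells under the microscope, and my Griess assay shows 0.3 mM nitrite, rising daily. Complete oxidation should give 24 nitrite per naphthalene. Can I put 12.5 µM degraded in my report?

Not yet, because it may have used none. In heavily diluted benzene enrichments, other community members can grow and make that much nitrite before degradation starts, apparently by using vitamins. The same is plausible for naphthalene, but needs checking. Report nitrate-reducing activity for now. Measure naphthalene directly in replicate bottles, alongside uninoculated, naphthalene-free and vitamin-free controls. Similar nitrite without naphthalene points to other donors. Follow nitrate too, and keep sampling if nitrite starts lagging behind nitrate loss, since that may be when degradation begins.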